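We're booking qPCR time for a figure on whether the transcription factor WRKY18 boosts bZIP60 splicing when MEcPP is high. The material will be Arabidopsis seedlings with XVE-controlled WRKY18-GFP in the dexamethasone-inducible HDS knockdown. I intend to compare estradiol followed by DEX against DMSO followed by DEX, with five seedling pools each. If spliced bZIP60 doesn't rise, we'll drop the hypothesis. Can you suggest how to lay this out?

A flat result could hide a real boost, because estradiol itself pushes spliced bZIP60 down in these seedlings, with or without the construct.

Run the parental knockdown through both treatments at the same time, also with five pools each. For each line, calculate mean log2 expression with estradiol minus that with DMSO. Subtract the parent's value from the WRKY18 line's, and get a confidence interval from the two-way ANOVA interaction. If that interval lies above zero, keep your hypothesis, even if the marker never rises within the WRKY18 line.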